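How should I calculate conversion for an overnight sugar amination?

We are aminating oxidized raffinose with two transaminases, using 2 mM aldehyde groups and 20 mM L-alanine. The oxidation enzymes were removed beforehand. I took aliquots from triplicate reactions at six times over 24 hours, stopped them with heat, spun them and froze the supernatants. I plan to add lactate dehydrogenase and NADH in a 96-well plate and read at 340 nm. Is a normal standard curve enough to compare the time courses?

Your donor is alanine, whose coproduct, pyruvate, remains in solution. A normal standard curve is therefore enough.

Had you used 2-(4-nitrophenyl)ethan-1-amine, the signal would be a red solid that clouds the wells. Quantifying that solid calls for incubating the plate inverted so that it deposits on a clear adhesive seal, which stays on for every upright reading. Pyruvate and NADH form no such deposit, so you can mix and read in the usual way.

1. Make pyruvate standards from 0 to 2 mM in your reaction buffer with alanine. Heat and freeze them as you did the aliquots.
2. Put 20 µL of each sample or standard into a plate suitable for 340 nm, and add 180 µL of fresh 0.3 mM NADH in buffer at pH 7.5. This leaves NADH in excess even at full conversion.
3. Mix, remove any bubbles and record the starting absorbance.
4. Add the same small volume of lactate dehydrogenase to every well, and read until the signal levels off.
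5. Calculate each drop in absorbance and subtract the drop for the zero standard. Fit a line to the corrected standards.
6. Calculate pyruvate (mM) as (corrected drop − intercept) / slope. Standards and samples were diluted equally, so no further factor is needed.
7. Subtract any pyruvate found in matching reactions without acceptor, and run a control without transaminase to check whether the sugar preparation itself consumes NADH.
8. Calculate conversion (%) as 100 × net pyruvate / 2 mM, stating that the denominator counts aldehyde groups rather than total raffinose.

Plot all six times with the spread of the triplicates, because the enzyme that starts faster may also stop sooner. Since pyruvate reports donor turnover, confirm any important yield by analyzing the aminated sugar itself.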